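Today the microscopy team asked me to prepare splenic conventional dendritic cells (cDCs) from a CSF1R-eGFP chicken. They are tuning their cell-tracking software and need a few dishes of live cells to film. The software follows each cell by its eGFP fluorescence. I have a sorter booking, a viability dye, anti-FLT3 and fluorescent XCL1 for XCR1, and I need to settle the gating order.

I should gate on eGFP first, as usual, and pick the cDCs from within the green cells. That order causes trouble when someone wants a total count or a sample representing every cDC, because a sizeable minority carry surface CSF1R with little or no reporter signal. Here the software follows eGFP, so reporter-positive cells are exactly the population wanted. A dark cDC would give it nothing to track, and nobody is estimating abundance from these dishes.

After scatter and singlet gates, I will exclude dead cells, which can bind XCL1 without having XCR1. Next I will keep eGFP-positive events, with non-transgenic splenocytes marking the background. I will include moderately green cells, since cDCs are fainter than FLT3-negative macrophages. From those I will sort the FLT3-high XCR1-positive cluster, using a fluorescence-minus-one tube for the XCR1 cutoff.

I will rerun a small aliquot to check purity, label the dishes "eGFP-positive splenic cDCs" and take them over to the microscope.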